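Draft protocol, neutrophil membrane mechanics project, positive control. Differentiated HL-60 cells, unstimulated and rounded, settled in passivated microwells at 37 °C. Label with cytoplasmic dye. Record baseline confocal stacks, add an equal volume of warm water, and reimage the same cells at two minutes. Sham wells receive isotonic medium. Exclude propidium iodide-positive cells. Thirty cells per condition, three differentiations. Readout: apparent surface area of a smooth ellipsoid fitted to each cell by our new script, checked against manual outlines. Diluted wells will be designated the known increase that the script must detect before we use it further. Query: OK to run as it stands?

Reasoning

An equal volume of water roughly halves the osmolarity, so the natural expectation is that your cells swell. They will fall short of doubling because part of their volume is osmotically inactive, but even a 30 percent gain in volume gives a sphere about 19 percent more area. That should be easy to see in paired images.

Could the area nevertheless stay flat? Neutrophil-like cells store membrane in wrinkles, and swelling can unfold these with little change in true membrane area. That would matter if you were measuring the whole bilayer. Your smooth ellipsoid ignores wrinkles and follows the outer envelope, which has to grow. A spread or polarized cell could also offset its area gain by rounding up, but yours start rounded on a passivated surface.

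The strongest remaining candidate is regulatory volume decrease, in which cells shed potassium and chloride and shrink back. However, water entry takes seconds to tens of seconds, whereas recovery from a shock this large generally takes several minutes or longer. Even at 37 °C, I would expect substantial swelling to remain at two minutes.

On the measurement side, swelling dilutes the dye and could shift a thresholded boundary, but the cells should remain bright against background, and your manual outlines would expose a serious bias. Propidium iodide removes ruptured cells, while the sham covers liquid addition and repeated imaging. Thirty paired cells per condition with three differentiations should be ample for an effect of this size.

I am confident that the diluted wells should show a real increase in the quantity your script measures. Run it as it stands.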